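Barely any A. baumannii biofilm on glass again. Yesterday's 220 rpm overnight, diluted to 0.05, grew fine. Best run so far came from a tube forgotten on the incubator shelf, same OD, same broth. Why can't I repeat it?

My best bet is that the forgotten tube worked because it wasn't shaken. Static A. baumannii starters can give much more biofilm on glass than shaken ones, and diluting to the same OD doesn't erase that history. Quorum sensing signals build up in still cultures and probably prime the cells to attach, though that mechanism isn't certain. Try a loosely capped starter left upright on that shelf for about 24 hours at 37 °C. Mix only at harvest, including any surface film, and promptly dilute to 0.05 with no shaken subculture in between.

Age is the next suspect, if the tube sat longer than overnight. To separate the two, start four cultures from one fresh colony: static and shaken, each for about 24 and 48 hours (or however long the original sat). Stagger them to finish together, dilute to 0.05, and incubate in triplicate on the same batch of glass for 24 hours without shaking. Confirm the winner with three independent cultures, then keep its vessel, volume and age constant. If the forgotten tube was itself where the biofilm grew, try 48 undisturbed hours for that stage too.

Look at the glass before rinsing. A. baumannii builds mostly at the air-liquid interface, so the glass should cross the surface. If a band is there and then vanishes, switch to gentle dipping.

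Should all four fail, restreak from the freezer, try 30 °C, and include a polystyrene well as a positive control. If you still have the forgotten tube, streak it and freeze a stock now, in case it enriched a stickier variant.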